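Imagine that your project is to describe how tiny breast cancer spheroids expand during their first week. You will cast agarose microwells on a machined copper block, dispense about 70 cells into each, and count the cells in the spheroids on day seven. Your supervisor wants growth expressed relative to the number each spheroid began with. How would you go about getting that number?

Write down 70, and you may overstate the start by as much as twofold, making the fold growth look half as large as it is. In wells made this way, roughly a tenth to a half of the cells can lodge on the sides. Waiting does little, since most of them are still off the bottom three days later. Agarose is non-adhesive, but pulling out the mold probably damages it enough to catch cells.

So treat 70 as an upper limit, and measure. Begin by counting the cells in test dispenses. Then seed about five spare wells. Now comes the essential part. At about two hours, focus on the rim and work all the way down, counting every cell outside the aggregate. If you go straight to the spheroid, you will miss them. Do it again the next day. Subtract that count from the delivered count, and report seeded and starting numbers separately, with the counting time. Use your own count, never the range I just gave you.

What if the losses are large and don't go away? The first thing to try is shaping the wells with air. HeLa cells all reach the bottom of air-formed, U-shaped wells in about five minutes. Skipping demolding is a likely reason, though cooling differs too, and shape and seeding may also contribute.

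Copy the whole recipe, then. Put 100 µL of 1.5% (w/v) agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle of 260 µm inner diameter 3 mm above the liquid. Blow filtered 25 °C air through it at 10.2 L/min for 30 seconds. Dispense 300 nL of continuously stirred suspension directly into each cavity.

Run both well types with your cells, repeat the wall inspection, and keep whichever collects better. Wherever essentially no cells lie outside the aggregate, use the delivered count. Everywhere else, subtract.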